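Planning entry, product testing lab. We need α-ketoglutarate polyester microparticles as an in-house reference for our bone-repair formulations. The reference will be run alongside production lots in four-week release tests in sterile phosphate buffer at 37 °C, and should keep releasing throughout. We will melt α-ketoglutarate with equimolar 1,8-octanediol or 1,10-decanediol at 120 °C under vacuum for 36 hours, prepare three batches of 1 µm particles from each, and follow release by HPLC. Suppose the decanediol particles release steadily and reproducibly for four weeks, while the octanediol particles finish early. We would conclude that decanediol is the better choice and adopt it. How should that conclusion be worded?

Your HPLC will record α-ketoglutarate appearing in buffer over time, and what you need is a material that keeps releasing reproducibly in that same buffer, at that temperature, for that period. The measurement and the intended use are therefore very close. Enzymes and cells would alter degradation in bone, but this reference will never meet them.

The comparison could be confounded if you wanted to explain it. Decanediol gives a more hydrophobic chain, yet the two melts could also differ in molecular weight, crystallinity or stoichiometry, since octanediol is more readily lost under vacuum. Any of those might make the octanediol particles finish early. That would undermine a claim that chain length alone controls release, but you are choosing between the products of two fixed recipes, and the choice holds whichever property is responsible.

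The release curve could also combine leftover free monomer with acid liberated by hydrolysis. However, a small, very soluble acid escaping from 1 µm particles would mainly show up as an early burst, which would not explain four steady weeks. Soluble oligomers might go uncounted in the monomer peak, so the curve need not equal total polymer erosion, but a reference needs only a consistent signal by the same method. Sterile buffer removes microbial consumption as a concern, and agreement among three batches is reasonable evidence that you haven't picked one lucky preparation.

Adopt the decanediol particles, and write: "Prepared by our procedure, 1 µm α-ketoglutarate–decanediol polyester particles released steadily and reproducibly across three batches for four weeks in sterile phosphate buffer at 37 °C, whereas the octanediol particles finished early. The decanediol formulation is therefore the better choice as our in-house reference for this test." Given those results, I would be confident in that conclusion.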